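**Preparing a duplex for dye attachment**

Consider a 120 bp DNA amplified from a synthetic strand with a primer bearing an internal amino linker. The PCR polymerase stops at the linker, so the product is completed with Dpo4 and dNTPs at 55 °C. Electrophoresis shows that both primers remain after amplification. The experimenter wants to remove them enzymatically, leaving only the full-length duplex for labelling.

A fading primer band can reflect extension as well as digestion. At the 37 °C used for Exonuclease I, primers can pair through short matches, and Dpo4 can convert them into double-stranded dimers that escape the nuclease. Therefore, remove polymerase and dNTPs on a column immediately after fill-in, restore magnesium-containing buffer, and then digest. Brief heating cannot substitute, because Dpo4 survives it. Reserve direct digestion for products with no primers detectable on a sensitively stained denaturing gel. Because the evidence is only qualitative, compare gels before and after digestion for new short products.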